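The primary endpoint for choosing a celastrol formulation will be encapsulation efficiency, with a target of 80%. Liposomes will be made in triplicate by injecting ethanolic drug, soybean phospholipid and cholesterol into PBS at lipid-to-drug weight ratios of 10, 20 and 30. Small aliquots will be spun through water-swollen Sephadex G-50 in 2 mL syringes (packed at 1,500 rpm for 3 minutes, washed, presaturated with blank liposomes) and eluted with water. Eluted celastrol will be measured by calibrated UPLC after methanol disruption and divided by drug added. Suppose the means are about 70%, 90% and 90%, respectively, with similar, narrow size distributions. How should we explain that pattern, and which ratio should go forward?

The pattern will be read as lipid limiting encapsulation at a ratio of 10 and being sufficient by 20. The 20:1 formulation should go forward, since it is the lowest ratio tested that meets the 80% target.

Celastrol is hydrophobic and sits in the bilayer. At 10:1 there is too little membrane to hold it all, while at 20:1 nearly all is incorporated. The remaining 10% probably includes routine preparation and column losses, which more lipid would not recover. Moving to 30:1 uses half as much lipid again and lowers loading from about 4.5 to 3 mg of drug per 100 mg of lipid.

Free drug passing through the column would inflate these values, but for a true efficiency below 80% to read as 90%, more than half of the free drug would have to escape. That is unlikely with small aliquots on packed G-50. Dissolved celastrol, at about 450 Da, enters the gel pores and is retained, while coarse precipitate tends to lodge on top of the bed. The similar, narrow size distributions give no hint of a separate population of drug particles. Recovery is also lowest where excess drug should be greatest, as expected if the column is removing it, whereas wholesale breakthrough would give high values at every ratio.

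We will therefore select 20:1 and report its encapsulation efficiency as about 90%, with the standard deviation of the three batches.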